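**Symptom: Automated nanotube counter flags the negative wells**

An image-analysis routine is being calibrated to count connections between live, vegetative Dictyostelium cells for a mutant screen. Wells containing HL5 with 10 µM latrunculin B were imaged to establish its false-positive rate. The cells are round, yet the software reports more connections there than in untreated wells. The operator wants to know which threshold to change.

**Cause:** The connections are probably real. This treatment makes Dictyostelium nanotubes about 25 times more frequent despite F-actin loss, perhaps through microtubule support. Latrunculin A at 5 µM also permits them.

**Remedy:** Leave the threshold alone and prepare new negatives with 50 µM cytochalasin D for 20–60 minutes at 22 °C. Keep latrunculin B as your positive, and add vehicle and combined-drug wells at equal DMSO. As this remedy is not widely tested, inspect live stacks by eye without washout. Calibrate only when both cytochalasin conditions are essentially tube-free.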